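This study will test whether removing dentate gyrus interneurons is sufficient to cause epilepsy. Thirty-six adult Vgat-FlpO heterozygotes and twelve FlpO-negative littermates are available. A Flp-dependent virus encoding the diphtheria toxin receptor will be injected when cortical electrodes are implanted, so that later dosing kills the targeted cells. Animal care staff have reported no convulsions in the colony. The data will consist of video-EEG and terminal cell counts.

Primary comparison. Carriers will be randomized within litters to receptor virus plus toxin, receptor virus plus saline, or reporter virus plus toxin, with identical surgery. Noncarriers will be reported separately. Operated heterozygotes can seize without ablation, so a contrast with noncarriers could credit cell loss with the line's own susceptibility. Evidence for this background is limited, and our control arms will measure it locally.

Recording. After two weeks of recovery, we will collect at least seven continuous baseline days, extending this if seizures are rare. Recording will continue through dosing and four further weeks.

Estimate. For each week, the effect will be the mean change from baseline in daily seizures among ablated carriers minus that among control carriers. Weeks will not be pooled, because early clusters may give way to rates near control levels. We will check whether control rates stay stable and whether baseline frequency predicts response.

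Interpretation. If mice seize at baseline, we will conclude at most that ablation worsened epilepsy. Cell counts will serve only to confirm ablation.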